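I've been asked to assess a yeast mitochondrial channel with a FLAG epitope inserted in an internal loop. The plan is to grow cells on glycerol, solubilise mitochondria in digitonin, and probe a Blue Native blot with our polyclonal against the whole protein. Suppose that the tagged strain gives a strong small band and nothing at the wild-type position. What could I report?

I'd be treating a probe's binding as a measure of amount across different states of assembly. But molecules that pack together cover parts of each other, and a covered target gives little signal however much is present. Amyloid-beta fibrils grown with an amphipol polymer can be plentiful yet hardly light up their reporter dye, possibly because the polymer coats them.

My large complex could be like those fibrils, with some epitopes lost to the insertion and others tucked between subunits. The strong small band would prove only that the serum sees that form. I'd overstate the damage and perhaps abandon a good strain.

In bacterial porins, a polyclonal can miss a tagged mutant's full-size complex while showing a smaller one, and the anti-tag antibody can fail too. Masking is only one possible reason, and for yeast I'll have to check. I'll split one extract between two native blots, titrate the polyclonal and anti-FLAG separately, and include untagged wild type and a functional variant tagged elsewhere. I'll also test complementation at native expression and record channels in bilayers. Until both probes and function point to a defect, I'll write only "complex not detected".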